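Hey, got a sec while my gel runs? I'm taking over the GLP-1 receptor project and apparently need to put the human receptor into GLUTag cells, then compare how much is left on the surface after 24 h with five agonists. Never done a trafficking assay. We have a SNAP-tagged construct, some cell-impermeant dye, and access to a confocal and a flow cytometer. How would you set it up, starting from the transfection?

I'd treat first, label whatever is on the surface at 24 h, and quantify by flow.

GLUTag cells secrete GLP-1, which might internalise receptor even in vehicle wells and shrink your agonist effects. Check with a pilot, with and without 1 µM of the antagonist exendin(9-39) from transfection onwards. If it raises surface signal, grow and plate with it, then wash thoroughly before step 3. Self-stimulation can then resume, so try low-glucose medium in all wells to reduce secretion, and keep an antagonist-only reference.

1. Transfect at about 70% confluence, starting with 2.5 µg DNA and 5 to 7 µL Lipofectamine 2000 per well of a six-well plate. Check that the SNAP tag is N-terminal, so the dye can reach it.
2. Next day, pool and replate into Matrigel-coated 24-well plates to equalise expression.
3. The following day, add vehicle or agonists in triplicate for 24 h. Start at 100 nM, with exendin-4 as a reference because native GLP-1 degrades.
4. Wash, chill to stop trafficking, and label with 1 to 5 µM dye for an hour at 4°C.
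5. Wash three times, detach with EDTA, add a viability stain and collect at least 10,000 live singlets.
6. Subtract the median fluorescence of labelled untransfected cells and report percent of vehicle across three independent experiments.

Cotransfect a little fluorescent protein in a different colour and gate on that, since gating on SNAP loses the cells that internalised most. If transfection is poor, make a stable pool.

This measures net surface receptor, including recycling and new synthesis. To watch internalisation itself, label before agonist and use the confocal at 30 to 60 minutes.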